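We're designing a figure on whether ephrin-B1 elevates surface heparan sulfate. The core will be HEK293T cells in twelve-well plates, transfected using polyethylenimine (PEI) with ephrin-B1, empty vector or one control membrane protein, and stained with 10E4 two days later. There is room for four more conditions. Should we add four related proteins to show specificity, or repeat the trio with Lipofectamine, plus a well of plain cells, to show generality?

Ask what every bar in the first version would have in common. Each would come from cells exposed to an agent that itself changes the outcome. In that arrangement, an effect of the protein alone is indistinguishable from an effect on the cells' response to the agent. More comparison proteins cannot separate the two, because either effect can be perfectly specific.

Your agent is PEI, which reduces surface heparan sulfate by promoting proteoglycan uptake. Ephrin-B1 probably protects against this reduction, though the mechanism is inferred and the evidence comes from one cell line. It could stand above a whole row of equally dosed relatives simply because they are all depleted, and your figure would wrongly claim a higher resting level.

Take the second option, and make the Lipofectamine trio the main panel. Collect all seven conditions together without trypsin. Start by comparing each empty-vector well with the plain cells, which tells you how much PEI removes and whether the lipid leaves staining alone. If the lipid lowers it too, try electroporation. Check that surface ephrin-B1 is comparable between reagents, with a probe that doesn't bind heparan sulfate, so that weak expression can't explain a missing effect.

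Claim elevation if ephrin-B1 raises staining with both reagents and surpasses the plain cells. If it only brings the PEI signal back toward theirs, describe a PEI-dependent effect consistent with protection.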